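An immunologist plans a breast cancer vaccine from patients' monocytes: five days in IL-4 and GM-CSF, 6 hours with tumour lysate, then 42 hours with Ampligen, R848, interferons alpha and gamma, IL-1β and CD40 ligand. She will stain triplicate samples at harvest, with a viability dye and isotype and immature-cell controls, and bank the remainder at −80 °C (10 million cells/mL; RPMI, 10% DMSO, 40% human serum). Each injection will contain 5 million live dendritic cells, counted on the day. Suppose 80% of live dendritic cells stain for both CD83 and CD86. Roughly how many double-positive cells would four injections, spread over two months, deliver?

The four injections would deliver roughly 16 million double-positive cells. Each contains 5 million live dendritic cells, of which 80%, or 4 million, carry both CD83 and CD86.

That percentage comes from freshly harvested cells, so does it still apply after banking? For the total to change much, the survivors would have to lose their markers, or mature cells would have to die far more readily than the rest. Neither is likely here. After 42 hours of strong stimulation, maturation is well established, and dendritic cells frozen in 10% DMSO with plenty of serum generally retain both markers. Protein turnover effectively stops at −80 °C, and two months is a short storage period. The main cost of freezing and thawing is that some cells die, and counting live cells on the day already allows for this. Lower recovery would mean thawing more of the bank, while each injection would still supply about 4 million double-positive cells.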